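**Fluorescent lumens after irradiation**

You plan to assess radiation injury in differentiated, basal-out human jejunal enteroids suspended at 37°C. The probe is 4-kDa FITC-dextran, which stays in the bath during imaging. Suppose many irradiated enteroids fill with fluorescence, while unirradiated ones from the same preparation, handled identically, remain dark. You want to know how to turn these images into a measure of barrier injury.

Most people would first count the filled lumens as leaky, and that is correct here. The matched unirradiated enteroids stay dark, which shows that intact enteroids in this preparation do not accumulate this probe.

Brightness becomes misleading when healthy enteroids collect the tracer too. That happens with Lucifer yellow in suspended, differentiated, basal-out human jejunal cultures at 37°C, although results vary from lab to lab. Anyone using that dye should check by loading, washing and following the signal with and without EDTA. Your dextran controls give you no reason to change to that readout.

Keep the dextran in the bath, and use the same incubation time and microscope settings for both groups. Focus through the middle of each enteroid and express its luminal intensity relative to the surrounding medium. Apply one scoring rule throughout, and include matched controls in every run.

Report the proportion of filled enteroids in each group, and interpret the increase after irradiation as a loss of barrier function.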